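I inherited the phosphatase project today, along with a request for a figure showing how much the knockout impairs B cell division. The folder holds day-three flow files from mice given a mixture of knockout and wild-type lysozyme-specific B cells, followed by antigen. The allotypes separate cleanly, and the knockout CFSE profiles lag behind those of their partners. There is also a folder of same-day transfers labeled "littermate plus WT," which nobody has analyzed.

Profiles like these come from two populations drawing on one limited supply of T cell help. If the knockout competes poorly, its partners might get extra help and divide more than usual. The lag could therefore be mostly a wild-type gain, although I can't assume that for this gene.

That makes the second folder essential. I'll confirm that the reference preparation, allotypes, ratio, dose and immunization match. Then I'll plot highly divided fractions for the knockout (M), its partner (Rm), the littermate (W) and its partner (Rw).

I need M − W for the knockout's change under competition and Rm − Rw for its neighbors' change, each with a confidence interval, counting mice as replicates and blocking by experiment. Simply subtracting the control gap won't do, because that gives (M − W) − (Rm − Rw) and blends the two again.

I'll check that W resembles Rw and that any partner shift repeats. Only if its interval excludes a meaningful part of the gap will I call the partners stable. If the controls don't match, my legend can claim only less division than competing wild-type cells.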